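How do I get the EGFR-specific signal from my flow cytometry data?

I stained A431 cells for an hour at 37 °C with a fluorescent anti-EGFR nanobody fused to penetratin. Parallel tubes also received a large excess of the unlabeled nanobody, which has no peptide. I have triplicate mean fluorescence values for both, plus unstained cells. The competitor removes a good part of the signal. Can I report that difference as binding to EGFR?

Best answer: For now, you can only call it "blockable." Penetratin conjugates stick to cells without the receptor, and even peptide-free nanobody can displace some of that material. Your difference would credit this loss to EGFR. Incomplete competition pushes the other way, so the difference is neither a minimum nor a maximum.

Stain parental and EGFR-knockout cells, each with and without competitor. Keep cell number, concentrations, time, temperature and detector settings identical. Using linear mean intensities, calculate:

Specific signal = (parental alone − parental competed) − (knockout alone − knockout competed).

The competed knockout tube is the essential addition, because it shows how much signal disappears without any EGFR. Propagate all four errors. If competed parental cells remain brighter than competed knockouts, titrate the competitor on both and call the result approximate.

Also run fluorescent nanobody without penetratin, which should compete away almost fully and barely stain knockouts. A cold acid wash will separate surface from internalized signal.

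The evidence is limited to one radiolabeled nanobody, and the correction is unvalidated. If competitor leaves your knockouts unchanged, your original subtraction is fine.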